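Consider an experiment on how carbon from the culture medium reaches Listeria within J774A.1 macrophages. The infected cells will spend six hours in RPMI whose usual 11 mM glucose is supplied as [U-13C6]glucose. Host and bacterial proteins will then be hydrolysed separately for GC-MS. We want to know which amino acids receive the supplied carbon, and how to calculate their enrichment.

Protein gains label when tracer carbon enters newly incorporated amino acids. For an amino acid with n carbons, let f(i) be the fraction carrying i labelled atoms after correction for natural abundance. The average molecule carries Σ[i × f(i)] such atoms, so percentage 13C excess is 100 × Σ[i × f(i)]/n.

In these infections, that quantity is misleadingly zero when labelled glycerol is supplied alongside unlabelled glucose. Here, however, glucose itself carries the label, and it labels both host and bacterial amino acids. Keep it at 11 mM and apply the formula to each fraction.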